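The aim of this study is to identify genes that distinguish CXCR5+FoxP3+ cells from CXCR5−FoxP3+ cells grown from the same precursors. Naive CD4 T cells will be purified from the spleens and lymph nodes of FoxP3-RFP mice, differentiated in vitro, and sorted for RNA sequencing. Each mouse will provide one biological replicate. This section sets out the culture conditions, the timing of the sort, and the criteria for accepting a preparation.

We will add TGF-β at the moment of activation, with anti-IFN-γ and anti-IL-4 as the only other supplements. TGF-β turns on both markers, and endogenous IL-2 supports FoxP3 while still allowing CXCR5. We will not follow Treg induction with IL-6, IL-21 or anti-IL-2, because these would give largely CXCR5+ cells that have lost FoxP3. We will also omit recombinant IL-2, which represses CXCR5.

Flat-bottom 96-well plates will be coated with anti-CD3 and anti-CD28, both at 2 µg/mL. Every well will hold 4×10⁴ naive cells in 200 µL complete RPMI. Titration will begin at 5 ng/mL TGF-β and 10 µg/mL of each blocking antibody. Larger preparations will use more wells at this density, because density probably affects how much IL-2 accumulates.

A pilot will anchor the gates with three controls, one lacking TGF-β, one given IL-2, and one given IL-6 plus IL-21. Early double-positives in the last control will not count as success, since they are transient.

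Cultures will stay in their wells until sorting on day 3.5. FoxP3 comes up first, so a predominance of FoxP3 single-positives on day 1.5 will prompt no intervention. At harvest we anticipate around 40% or more double-positives. This figure derives from a single laboratory, and the pilot will establish our own. If FoxP3 single-positives still dominate, we will look for excess IL-2 or late TGF-β addition. If CXCR5 single-positives dominate, we will suspect insufficient IL-2.

Before sequencing, an aliquot will be stained for intracellular FoxP3, as RFP may persist after the protein disappears. Accepted double-positive cells must be high for Bcl6 and PD-1, low for CD25, and positive for GITR and c-Maf. They must also suppress Tfh-driven IgG1 switching in B cells. We will describe them as Tfr-like and check key expression differences in freshly isolated cells.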